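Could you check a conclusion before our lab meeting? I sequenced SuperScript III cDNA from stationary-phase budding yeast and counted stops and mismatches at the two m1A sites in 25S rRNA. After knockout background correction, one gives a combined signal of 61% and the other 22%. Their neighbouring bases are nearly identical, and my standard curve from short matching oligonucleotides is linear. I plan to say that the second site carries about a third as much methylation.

Measure each site independently before ranking them. From the sequenced preparation, isolate a fragment containing each site and run nucleoside LC-MS with an isotope-labelled standard. Occupancy is m1A/A times the fragment's adenosine count.

Reverse transcriptase can pass m1A and insert the correct T, hiding the modification. How often varies between sites despite similar neighbours, so your oligonucleotide slope may not hold in native rRNA. Assuming equal recovery of stopped and read-through cDNAs, report 61–100% and 22–100% for now. The second site could be less, equally or more methylated.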